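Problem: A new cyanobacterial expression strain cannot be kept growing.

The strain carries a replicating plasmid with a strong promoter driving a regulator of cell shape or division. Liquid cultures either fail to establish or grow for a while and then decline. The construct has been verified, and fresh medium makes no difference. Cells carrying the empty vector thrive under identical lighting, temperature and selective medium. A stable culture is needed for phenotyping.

Likely cause: The routine antibiotic dose may be around ten times too high for this construct. Stronger selection is thought to favor higher plasmid copy number, raising the protein to levels that burst cells. A healthy empty-vector culture does not rule this out, because its extra copies make no harmful product. Even a fivefold reduction can fail.

Remedy:

1. Restart at about one fifteenth of the empty-vector dose. For apcA-driven bolA in wild-type Fremyella diplosiphon, replace 50 µg/ml kanamycin with 3.5 µg/ml, regard that as the likely upper limit, and keep a spare culture near 2 µg/ml. If you must transform again, add low-dose plates as a precaution.
2. For an unfamiliar construct, set up the routine dose and five successive halvings. Do this separately in every host, as those making less of the native protein may withstand more.
3. Expose plasmid-free cells to each concentration to learn which ones still select.
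4. Passage every culture several times before deciding. This step matters most, because cells can initially grow at roughly four times the dose they can sustain.
5. Spin down an aliquot at each passage. Count blue or pink supernatant as lysis, even when the flask looks dense, since the color comes from leaked phycobiliproteins.
6. Settle on a dose that preserves the plasmid and gives continued growth without leakage. If it also permits plasmid-free growth, use early passages and test often for the plasmid. Do not climb back into the range that causes lysis.

Confirming the fix: Immunoblot the strain beside the empty-vector control, both grown at the final dose. Weak selection can still support overexpression, but detecting the plasmid does not demonstrate it. Keep the doses matched during phenotyping.

Scope: The figures derive mainly from one protein in one species, the mechanism is inferred, and plate doses are unsettled. Let your own series decide. Harmless proteins may need no adjustment, and fully segregated chromosomal insertions fall outside this explanation.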